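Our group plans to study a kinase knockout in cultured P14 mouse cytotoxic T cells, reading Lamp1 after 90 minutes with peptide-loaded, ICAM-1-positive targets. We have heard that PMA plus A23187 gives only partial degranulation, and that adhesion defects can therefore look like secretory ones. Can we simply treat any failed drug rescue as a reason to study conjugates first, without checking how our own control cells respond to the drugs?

No, because labs obtain different results. Total Lamp1 is the drug-only response plus whatever targets add. In cultured mouse cytotoxic T cells, the first part is modest despite strong CD69, and the larger second part needs antigen and LFA-1. Poor contact can therefore lower the total despite the drugs. That reasoning depends on the second part being large in your hands.

Measure control Lamp1 with drugs plus targets and subtract the drug-only value, including LFA-1-blocked wells. If the difference is large, try conjugates first. If drugs alone are near-maximal, take an unrescued defect to the granule pathway.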